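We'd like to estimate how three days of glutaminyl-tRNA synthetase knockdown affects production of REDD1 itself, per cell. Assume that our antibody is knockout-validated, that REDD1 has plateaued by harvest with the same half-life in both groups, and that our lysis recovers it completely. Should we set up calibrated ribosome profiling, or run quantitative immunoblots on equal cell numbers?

Antibody specificity would worry most people, but the knockout validation answers that. You are also inferring production from abundance, which goes wrong when lifetimes differ. The histone H3.3, for example, can suggest rapid replacement at fly chromatin sites where replacement is slow, possibly because it stays longer. And after your kind of knockdown, normal REDD1 and phospho-eIF2α can, for unknown reasons, conceal a global synthesis loss near 70%.

For REDD1's level to misreport its own production, though, its removal would have to change, and your half-lives are equal. At a plateau, abundance is synthesis divided by the degradation constant, so that constant cancels. Use the immunoblots, stay in the linear range, and report the ratio as relative REDD1 production per cell.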